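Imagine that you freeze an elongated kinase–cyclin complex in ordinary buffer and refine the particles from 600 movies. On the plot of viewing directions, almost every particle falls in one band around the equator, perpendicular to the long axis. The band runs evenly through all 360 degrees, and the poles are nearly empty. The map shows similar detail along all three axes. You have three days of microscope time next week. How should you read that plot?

You may remember that a small CDK–cyclin complex can lie overwhelmingly one way on a grid, leaving gaps in Fourier space that smear the map. That is why we check in 3D before collecting for days. Now look at our band, which goes all the way round. Each view supplies a central plane in Fourier space, and a full ring of side views sweeps those planes through the entire volume. The empty poles leave nothing missing, so additives and tilting are unnecessary. Read this as adequate coverage, and collect on these grids.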